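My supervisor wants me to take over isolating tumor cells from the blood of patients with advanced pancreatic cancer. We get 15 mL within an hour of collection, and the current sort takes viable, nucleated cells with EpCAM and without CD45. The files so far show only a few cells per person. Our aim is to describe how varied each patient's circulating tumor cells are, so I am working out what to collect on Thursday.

A tumor cell in blood can carry white cell markers. CD45 can arrive on leukocyte vesicles, so our present sort may remove part of the very diversity we want to describe.

I will combine CD3, CD14, CD16, CD19, CD20 and CD56 on one fluorophore and read CD45 on another. From live, nucleated singlets, with loose scatter limits, I will collect three EpCAM-positive groups. The first lacks both lineage markers and CD45, the second lacks lineage markers but has CD45, and the third is lineage-positive. That last group matters because pancreatic tumor cells can carry CD16, and dumping the whole lineage channel would lose them.

Some of the added events will be leukocytes or doublets. I will image them and, where I can, look for copy-number alterations absent from the patient's white cells before accepting or rejecting them. There is little genomic confirmation for these groups so far, which makes my own checks important. An equal volume of healthy blood will show the background in each gate. I will report the groups individually and note that EpCAM-negative cells and clusters remain unsampled.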